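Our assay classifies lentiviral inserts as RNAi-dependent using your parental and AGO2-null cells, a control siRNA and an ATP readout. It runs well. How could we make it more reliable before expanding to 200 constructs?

The main gap is the control siRNA. AGO2 loss can abolish its effect while expressed RNAs keep silencing through their seeds, probably via other Argonautes, so RNAi-dependent inserts could be called independent. This may not hold in every line, so check yours.

1. Add two seed-toxic shRNAs and their seed mutants in your backbone, matching selection and timing. Unless the knockout rescues both, label unrescued inserts "AGO2 not required, RNAi possible". Retest those with T6B peptide expression or combined Argonaute depletion, repeating the controls because AGO4 may compensate.
2. Confirm dependence with a second knockout clone or AGO2 re-expression to exclude clonal effects.
3. Match transduction between lines, ideally near an MOI of 0.3, and normalize each to its own empty vector.
4. Check ATP against nuclear counts, and take a starting measurement to correct for growth rate.
5. Run three independent transductions, with randomized positions and controls on every plate.

Pilot about 20 constructs first to fix your thresholds, including a category for partial dependence.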